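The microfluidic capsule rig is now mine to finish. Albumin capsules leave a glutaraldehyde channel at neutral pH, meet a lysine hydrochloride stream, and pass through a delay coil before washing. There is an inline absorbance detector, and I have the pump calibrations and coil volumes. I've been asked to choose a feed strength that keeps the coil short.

I'm tempted to maximize the feed, but that also maximizes salt, which can slow the reaction and demand a longer coil.

Without capsules, I'll test 20–200 mM lysine after mixing, varying residence time and reading 437 nm. I'll also run 50 mM supplemented with 150 mM NaCl to see whether salt reproduces any lag. Aged effluents could look identical, so their shared high-dose absorbance serves only as A∞. The feed with the greatest A(t)/A∞ at an acceptable residence time wins, provided an outlet aldehyde assay agrees, since colorless products escape my detector.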